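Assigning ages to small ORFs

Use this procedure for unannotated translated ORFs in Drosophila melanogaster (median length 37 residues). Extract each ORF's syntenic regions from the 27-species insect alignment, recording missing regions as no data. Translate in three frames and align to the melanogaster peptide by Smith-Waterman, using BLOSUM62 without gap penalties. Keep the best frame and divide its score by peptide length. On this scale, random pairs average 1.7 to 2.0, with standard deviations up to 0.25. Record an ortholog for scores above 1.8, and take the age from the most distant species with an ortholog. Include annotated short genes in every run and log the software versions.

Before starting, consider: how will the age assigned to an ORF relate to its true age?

The first thing to compare is your cutoff with your own random scores. A threshold of 1.8 sits inside the range of random means, 1.7 to 2.0. With a standard deviation of 0.25, an unrelated sequence passes roughly 35% to 80% of the time. If those figures describe single frames, keeping the best of three raises that to roughly 70% to 99%. Free gaps let the alignment collect scattered matches, so longer syntenic regions will pass more easily still.

Taking the most distant hit then compounds the error. Even at 35% per species, five distant species with sequence give nearly a 90% chance of at least one false ortholog, treating them as roughly independent. You might think of this as sensitivity to the cutoff, but small adjustments will not rescue it. Chance hits would have to be rare across the whole set of outgroups, and here they are routine.

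Missing regions work in the other direction, since an old ORF can look young when distant sequence fails to align. That limits the inflation, but only by making the assigned age depend on how far the genome alignment extends. The DNA at a locus can be much older than its ORF. Your annotated short genes will not expose the problem, because most should come out old and so appear to validate the method.

The assigned age will therefore mostly reflect the most distant species with syntenic sequence available, with little relation to when the ORF arose. Young ORFs will be systematically called too old, and old ones will often be right by default. Before starting, switch to affine gap penalties and calibrate significance with shuffled peptides run against the same regions through the whole procedure, including frame selection and all species. Also require an intact ORF and consistent support in intervening lineages, and confirm that shuffled controls rarely acquire any ortholog.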